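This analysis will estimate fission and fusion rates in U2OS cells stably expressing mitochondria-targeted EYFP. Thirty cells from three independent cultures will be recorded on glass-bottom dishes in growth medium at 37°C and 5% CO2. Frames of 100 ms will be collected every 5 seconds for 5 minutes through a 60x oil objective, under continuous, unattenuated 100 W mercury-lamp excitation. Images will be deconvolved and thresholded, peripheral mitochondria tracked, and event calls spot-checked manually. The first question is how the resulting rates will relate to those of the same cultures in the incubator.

The recorded rates will represent the incubator only if observation leaves the mitochondria undisturbed. Temperature, medium and CO2 are matched, but the light dose is a serious problem. About 60 frames of 100 ms require just 6 seconds of illumination, whereas continuous excitation delivers 300 seconds, fifty times as much, from an unattenuated mercury lamp focused through a 60x oil objective.

Such exposure generates reactive oxygen species and is likely to depolarise mitochondria within the recording, possibly in tens of seconds. Fusion depends on membrane potential and will fall, while tubules will tend to bead, swell and fragment. EYFP will also bleach, so thresholding will break dim tubules into apparent fragments and lose real connections. Manual checks cannot rescue this, because an injury-induced fission still looks like fission, and all three cultures will share the bias.

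Acquisition should therefore be changed before collecting the dataset. The lamp should be shuttered between frames and attenuated to the lowest intensity that allows tracking. A pilot should confirm that rates are stable between the first and last minutes, and that final morphology and TMRM signal match those in previously unilluminated fields.

As written, the experiment will measure mitochondria undergoing light damage. Fusion will probably be underestimated and the balance shifted towards fission, by an amount that cannot be corrected afterwards, so the rates should not be reported as those of undisturbed cultures.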